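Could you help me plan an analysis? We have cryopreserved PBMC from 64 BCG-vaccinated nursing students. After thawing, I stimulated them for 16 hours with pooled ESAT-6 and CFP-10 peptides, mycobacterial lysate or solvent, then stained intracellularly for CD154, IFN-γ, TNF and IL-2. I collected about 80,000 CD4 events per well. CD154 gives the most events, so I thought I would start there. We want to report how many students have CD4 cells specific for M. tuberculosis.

A quick tally of students with CD154 above background could label many unsensitised people as sensitised, perhaps half of those who would test negative by interferon-gamma release assay (IGRA). Overnight CD154 background can be high. If yours were 0.6%, counting error alone would put about ±0.08 percentage points on the difference at 95% confidence. Any non-specific activation caused by stimulation would also survive subtraction.

I would proceed as follows.

1. Make your main gate CD4 cells expressing IFN-γ or TNF or IL-2, counting each cell once. This is the most important change. CD154 is still informative on those cells, but give cells expressing it alone their own column.
2. Plot the raw solvent frequencies of all four markers to see your backgrounds.
3. Feed each student's cytokine-positive and total counts from the peptide and solvent wells into the Bayesian model MIMOSA. Failing that, run one-sided Fisher's exact tests on positive and negative counts, with Benjamini–Hochberg adjustment across students.
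4. Demand both a false discovery rate of 0.01 or lower and a peptide frequency at least three times solvent. Going from 0.02% to 0.08% meets the fold requirement, whereas going from 0.12% to 0.18% does not.
5. Put IGRA-negative and IGRA-positive students through the same protocol, with samples from before and after conversion if any exist. Solvent wells cannot show whether a readout separates these groups. Include CD154 in this check, since the case against it is slim and other labs' results are mixed.
6. Restrict any memory or activation profiling to responders.

Leave the lysate out of your count, because BCG and environmental mycobacteria also induce responses to it. Expect the rule to miss about a tenth of persistently IGRA-positive people and more of the recent converters. Describe CD154-only responses as unresolved, as some could be real.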